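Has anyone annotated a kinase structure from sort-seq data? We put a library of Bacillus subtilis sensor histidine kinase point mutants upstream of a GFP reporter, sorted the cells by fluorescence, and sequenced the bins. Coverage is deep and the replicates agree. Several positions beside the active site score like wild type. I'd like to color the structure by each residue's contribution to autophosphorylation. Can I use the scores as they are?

Assay purified variants before coloring any position as noncontributing. GFP can reach its full level with a substantially weakened kinase, and sequencing depth cannot recover a difference the cells never displayed.

Start with your normal-scoring active-site variants, plus wild type and a phosphoacceptor histidine-to-alanine control. Follow [γ-32P]ATP labeling on gels through the linear phase, in at least three repeats. Color by mutant slope divided by wild-type slope, using background-subtracted label per protein. Give untested normal-scoring positions a separate color meaning "kinase contribution undetermined."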